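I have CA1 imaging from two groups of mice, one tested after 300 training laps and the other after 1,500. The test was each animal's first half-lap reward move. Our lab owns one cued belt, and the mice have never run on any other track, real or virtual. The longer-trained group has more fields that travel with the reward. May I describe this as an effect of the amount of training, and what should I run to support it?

Yes, provided it holds across mice. The reading gets difficult when animals enter a second environment, where goal coding can dominate and outlast familiarization. Labs disagree about that, so check it yourself if you buy another belt. Your mice have had only one environment, so order plays no part.

Proceed normally. Among cells with reliable fields in both blocks, use circular peak shifts to count those that stayed, followed the reward or did neither. Compare these fractions between groups with mice as replicates, and confirm using belt-aligned and reward-aligned population correlations.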